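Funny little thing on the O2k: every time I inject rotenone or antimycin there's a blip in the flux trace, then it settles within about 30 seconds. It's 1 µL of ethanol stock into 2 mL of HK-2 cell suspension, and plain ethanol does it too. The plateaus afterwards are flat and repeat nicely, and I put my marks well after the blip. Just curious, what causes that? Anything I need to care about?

That's a normal injection artifact, and you're already handling it correctly. Ethanol dissolves several times more oxygen than aqueous medium, so even 1 µL delivers a tiny oxygen bolus, especially once the cells have drawn the chamber oxygen down. The needle and the injection also briefly disturb pressure and temperature at the sensor.

Because flux is the time derivative of oxygen concentration, a barely visible step becomes an obvious spike. DatLab calculates that slope over a moving window, which spreads a nearly instant event over tens of seconds. Getting the same blip from plain ethanol confirms that it comes from the injection rather than the inhibitors.

With flat, reproducible plateaus and marks placed after recovery, it won't affect your results. Each addition is only 0.05% ethanol, so carry on as you are.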